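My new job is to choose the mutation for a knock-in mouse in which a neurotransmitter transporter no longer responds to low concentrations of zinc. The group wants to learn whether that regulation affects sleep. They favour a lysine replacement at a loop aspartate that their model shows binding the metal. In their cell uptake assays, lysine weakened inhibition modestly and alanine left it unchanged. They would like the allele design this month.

The unchanged alanine curve is what stops me. Zinc still works without that carboxylate, so the loop may be modelled wrongly. Lysine could be acting from a distance, and we might breed a mouse whose site is intact. Some sites cope with a missing ligand, but I need independent evidence before believing that here.

I'll begin by mapping all candidates across the transporter's conformations, recording their domains and solvent exposure.

At the aspartate, I'll add glutamate for length and cysteine for stricter geometry, and repeat lysine for repulsion, knowing it can turn away into water. Bulky histidine might never reach the surface. Only constructs with adequate surface levels and transport will count. A cysteine shift won't revive the assignment, since it could reflect a new contact.

Each titration will span submicromolar to millimolar zinc, with wild type and an essential-ligand mutant that shows the low-affinity background. I'll fit one component, then two:

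v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2).

The left side is uptake normalised to no zinc. K1 and K2 are the high- and low-affinity IC50s, which aren't binding constants, and f is the share inhibited through the high-affinity site. I need both K1 and f, because a less sensitive mutant could be inhibited more deeply. A single component could mean the site is gone or now inhibits completely, so I'll compare it with the background control.

Most of my effort goes into mutating the other candidates and finding a zinc-bound structure. Any simulations will start without imposed zinc bonds, and stability won't count as proof.

For now, I'll report a dispensable side chain and a doubtful contact, more doubtful still if the whole series proves silent. Labs' results disagree, and buried or catalytic sites may differ, so I'll check structural distances against our own mutants. The allele should wait for a mutation that preserves transport and leaves only background inhibition.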